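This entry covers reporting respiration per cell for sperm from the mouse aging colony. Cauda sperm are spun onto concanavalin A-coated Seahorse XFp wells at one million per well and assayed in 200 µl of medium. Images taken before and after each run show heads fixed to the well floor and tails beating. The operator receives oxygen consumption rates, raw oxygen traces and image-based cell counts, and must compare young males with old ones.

Normalize to the attached cells per well, as usual. A chamber-volume correction is needed when sperm swim throughout the medium, because only about 1% then occupy the 2 µl being measured. These sperm are bound to the floor, where the chamber forms, so the standard load and calculation apply.

1. Review both sets of images, because the count should represent cells that stayed in place throughout the run.
2. Check that oxygen returns to baseline between readings, because incomplete recovery can distort later rates.
3. Apply the blank correction and average the stable baseline cycles, to remove background and reduce noise.
4. Subtract the rate remaining after rotenone plus antimycin A (1 µM each), because that portion is not mitochondrial.
5. Divide by the number of attached sperm in the well, because these cells generated the signal. Scaling the count by 2/200 would overstate their respiration about 100-fold.
6. Average the wells from each male before comparing ages, because the animal is the independent replicate.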